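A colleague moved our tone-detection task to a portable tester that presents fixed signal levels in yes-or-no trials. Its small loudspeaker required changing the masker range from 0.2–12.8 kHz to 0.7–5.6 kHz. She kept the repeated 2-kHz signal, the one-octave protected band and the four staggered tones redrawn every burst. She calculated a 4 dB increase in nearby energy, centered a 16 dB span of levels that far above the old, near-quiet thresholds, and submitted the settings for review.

Thresholds in sparse random maskers depend heavily on whether listeners can separate the signal from its neighbors. Most manage this easily with a broad range, but much less well with three octaves around the signal. Masking can then reach on-frequency levels despite the protected band.

Her energy arithmetic is correct, but thresholds could rise by roughly 20 dB. Her highest level is only 12 dB above the old threshold, so many listeners could perform near chance throughout, and the tester might wrongly be blamed.

She should first measure quiet thresholds on the device. Next, she should measure an energetic reference with four tones within a third of an octave of 2 kHz, retaining their level and timing, and center each listener's signal levels on that result. Without those data, she should shift the center up 20 dB from the old threshold and widen the span.

Because support for that figure is thin, she should also interleave both ranges in the same listeners on the original rig. This will separate the range effect from any hardware effect.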